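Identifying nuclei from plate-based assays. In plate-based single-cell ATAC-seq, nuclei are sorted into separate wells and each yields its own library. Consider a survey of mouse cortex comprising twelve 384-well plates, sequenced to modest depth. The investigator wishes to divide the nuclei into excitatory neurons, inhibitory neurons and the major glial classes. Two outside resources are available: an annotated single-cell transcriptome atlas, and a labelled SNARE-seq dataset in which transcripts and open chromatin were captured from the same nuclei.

Isolation in a well does not change the fact that a diploid nucleus offers only two copies of each locus. Most peaks yield no fragment, in the plates and in SNARE-seq. Thus, although paired data allow labels to pass directly to peak profiles, gene activity is the better starting point. The reduction in sparsity appears to outweigh the omitted enhancers.

Define activity as the fragment count over a gene and its upstream 2 kb, processed identically in both datasets. With X denoting normalized expression, Z activity and Y the atlas labels coded ±1, fit two partial least squares regressions:

Y ≈ X_atlas B

S ≈ Z_paired C

Here S holds the continuous, rescaled values of X_paired B. Start with as many components as labels, then cross-validate. Each well receives the label that is largest in the rescaled Z_plate C.

This preference is not established across tissues or platforms, and deeper sequencing or better peak selection could reverse it. To check, predict withheld SNARE-seq batches from chromatin alone under both representations, and compare mean per-class error.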